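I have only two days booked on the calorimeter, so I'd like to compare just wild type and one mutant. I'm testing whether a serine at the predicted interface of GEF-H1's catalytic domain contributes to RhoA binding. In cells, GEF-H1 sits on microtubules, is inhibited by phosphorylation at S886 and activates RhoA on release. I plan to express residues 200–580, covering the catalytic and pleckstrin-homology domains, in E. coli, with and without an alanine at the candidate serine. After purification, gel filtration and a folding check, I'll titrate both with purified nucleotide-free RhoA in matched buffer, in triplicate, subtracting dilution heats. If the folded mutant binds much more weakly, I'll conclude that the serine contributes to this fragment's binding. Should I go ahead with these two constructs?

The main question is whether a bacterial fragment can test this claim, given how GEF-H1 is regulated in cells. S886 lies outside residues 200–580, and the purified system contains no microtubules, so neither form of inhibition needs to be reproduced or relieved. The candidate serine should be unphosphorylated after expression in E. coli, which suits a test of the side chain itself. A phosphomimetic or full-length construct would address a different question.

The alanine could weaken binding by damaging the protein, but gel filtration and the folding check address aggregation and gross misfolding. A subtle local rearrangement could escape both. That would undermine a claim of direct contact with RhoA, whereas the proposed conclusion says only that the serine contributes to binding.

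Nucleotide-free RhoA is the appropriate partner, since exchange factors bind that state most strongly, and it avoids heat from nucleotide release. It is also less stable than loaded RhoA, so loss of activity is a risk. However, the wild-type replicates would expose this through their stoichiometry and reproducibility. Very tight wild-type binding might yield only a bound on the affinity, but a much weaker mutant should still be distinguishable by a broader transition. Matched buffer and dilution subtraction cover the main sources of spurious heat, and fitting the curves separates a change in affinity from a change in enthalpy.

As for time, six titrations and a few dilution runs at one to two hours each, including cleaning, should fit into two days. Another construct would squeeze the replication without being needed to interpret this comparison. Removing one hydroxyl may have only a small effect, but the conclusion is conditional on a large one and is properly confined to the fragment.

The design supports the intended inference, and I recommend going ahead with the wild type and the single alanine mutant as planned.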